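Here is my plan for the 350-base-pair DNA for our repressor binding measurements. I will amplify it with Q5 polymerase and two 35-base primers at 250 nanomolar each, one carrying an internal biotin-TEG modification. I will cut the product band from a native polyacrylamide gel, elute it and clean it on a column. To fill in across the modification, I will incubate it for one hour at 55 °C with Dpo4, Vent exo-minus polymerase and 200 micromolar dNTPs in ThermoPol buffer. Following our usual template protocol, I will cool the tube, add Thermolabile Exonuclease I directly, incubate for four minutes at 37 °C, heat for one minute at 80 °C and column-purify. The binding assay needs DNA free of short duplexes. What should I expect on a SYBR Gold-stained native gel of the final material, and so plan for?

Your exonuclease goes into a tube that still contains two polymerases and plenty of dNTPs, so it matters what else they could copy. Dpo4 works at 37 °C and tolerates poorly matched ends. Given leftover primers, it could extend transiently paired molecules into short duplexes, and it would have had an hour at 55 °C to start. Exonuclease I attacks single strands, so those products would survive, and a column might well retain them.

How much primer actually reaches that tube? Much of the original 250 nanomolar may remain after PCR, but you cut out the product before the fill-in. A 35-base primer, or a primer dimer of around 70 base pairs, runs far ahead of 350 base pairs on polyacrylamide. Even one percent carryover would leave only a few nanomolar in a similar volume, and a clean cut should do better. Since making a dimer requires two molecules to meet, a hundredfold drop in both primers slows that pairing about ten thousandfold. The polymerases remain active, but they have almost nothing from which to make short products.

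The long DNA should come through well. Where Q5 stopped at the modification, it left a recessed 3′ end and a 5′ overhang. Your enzymes have ample nucleotide and time to fill that short stretch, and Exonuclease I needs a free single-stranded 3′ end, so even an unfilled molecule is safe. A minute at 80 °C could open AT-rich regions, but a typical duplex this long in magnesium-containing buffer should hold together and close on cooling. Any strands that did separate would still be full length.

I would expect one dominant band near 350 base pairs, perhaps slightly slowed by the biotin, with no appreciable short band beneath it. I am fairly confident of that, although the gel will not resolve whether every end is completely filled. Keep the protocol as written and plan to take the column eluate into your binding measurements after that gel, without sacrificing yield to a second gel purification.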